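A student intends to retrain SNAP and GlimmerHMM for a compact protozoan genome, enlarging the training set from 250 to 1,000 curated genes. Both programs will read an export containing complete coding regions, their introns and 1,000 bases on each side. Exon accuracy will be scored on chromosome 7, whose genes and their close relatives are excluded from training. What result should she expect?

The familiar worry is that test genes have leaked into training, but the exclusions take care of that. Less conspicuous is that two differently built tools receive input prepared to one specification. Each has its own best working range, and the one further from it will seem worse than it is. In medaka fish eggs, two DNA constructs can tie for protein yield when both are injected into the cytoplasm, although one is far more productive in yolk.

Her equivalent of the injection site is the length of flanking DNA. Which way it acts cannot be deduced, and the cause is unknown, but limited protozoan evidence points against SNAP. She should expect its exon sensitivity and specificity to lie up to ten points below what 250-base flanks would give, while GlimmerHMM stays level or benefits slightly. She could easily mistake that handicap for a weakness of the program.

The wrong flank can cost as much as a fourfold increase in genes gains, so each finder needs its own. She should export the same genes with 250, 500 and 1,000 bases, adjusting exon coordinates and checking that none drop out. She should then train all six models, pick each program's length on separate tuning genes, and only afterwards score chromosome 7.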